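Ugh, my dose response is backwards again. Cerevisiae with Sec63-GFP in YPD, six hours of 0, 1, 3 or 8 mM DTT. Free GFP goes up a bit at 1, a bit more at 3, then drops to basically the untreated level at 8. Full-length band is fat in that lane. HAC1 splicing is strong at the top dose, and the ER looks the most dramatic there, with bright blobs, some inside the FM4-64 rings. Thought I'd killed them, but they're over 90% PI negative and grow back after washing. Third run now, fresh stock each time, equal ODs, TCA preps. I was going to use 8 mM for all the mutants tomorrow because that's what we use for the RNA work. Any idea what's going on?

Most likely 8 mM DTT is blocking vacuolar proteolysis, so ER gets delivered but Sec63-GFP isn't cut. Vacuolar proteases have disulfides and must fold in the ER, making them vulnerable to DTT. The blobs inside the rings are probably undigested ER whorls, and the fat full-length band fits. A dose that's good for HAC1 splicing can be bad for a cleavage assay.

Don't run all the mutants at 8 mM tomorrow. Use 3 mM, adding 1 mM if you have room, since 3 may already be partly inhibitory. Better still, run tunicamycin at 1 to 2 µg/ml alongside, with a DMSO control. Include untreated samples for each strain and pep4Δ if you have it. Comparing strains at one dose is fine provided their vacuolar proteolysis is similar. Don't count on atg mutants as negative controls, because DTT-induced whorls enter the vacuole directly, without autophagosomes.

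To check, blot your existing extracts for CPY or Ape1. Precursor buildup at 8 mM would fit, although faulty trafficking also causes it. Then wash some 8 mM cells into fresh YPD and sample at zero, one, two and four hours. Free GFP appearing as the internal blobs disperse would support delayed digestion.

Delivery could also be stalling, so take z-stacks to see whether the blobs are really inside or just sitting in invaginations. If you need 8 mM to match the RNA work, score internalized blobs instead. Pho8-based reporters won't get around this, because they also need proteolytic activation.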